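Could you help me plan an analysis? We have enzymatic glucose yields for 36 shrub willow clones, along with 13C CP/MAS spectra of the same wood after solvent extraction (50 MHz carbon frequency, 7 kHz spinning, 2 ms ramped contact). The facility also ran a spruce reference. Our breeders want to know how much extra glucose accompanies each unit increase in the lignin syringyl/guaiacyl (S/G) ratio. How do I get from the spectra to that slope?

A hasty slope could be far too steep. If you scale the spruce spectrum to the 148 ppm shoulder, subtract it and call the remainder S, expect ratios about half as large as they should be, squeezed into a narrow range. Softwood has its own shoulder near 153 ppm, which probably takes real S signal away with it. The clones would stay roughly in order, so the regression could still look convincing.

Get your ratios by constrained peak fitting.

1. Place one peak near 153 ppm for S carbons 3 and 5, and two near 148.5 and 146.5 ppm for G carbons 3 and 4. Add any neighbors that reach into the window.
2. Start with pseudo-Voigt lines that are 90% Gaussian and 10% Lorentzian. Take positions and widths from two-dimensional carbon correlation spectra of 13C-enriched wood if you can. Widths from your spruce and your most S-rich willow are a reasonable but untested fallback.
3. Fit one typical clone, allowing positions to move about 0.1 ppm and widths and shapes to change slightly.
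4. Lock those parameters and fit all 36 spectra with only amplitudes free. This matters because overlapping peaks otherwise trade area from sample to sample.
5. From the areas, calculate S/G = A(153) / [A(148.5) + A(146.5)]. Both units contribute two carbons, and your acquisition settings make equal cross-polarization efficiency reasonable.
6. Run the whole procedure about seven times from different starts, taking the Gaussian fraction from 90% to 10%. Report each mean and standard deviation. A deviation of 0.1–0.2 is normal and describes fitting sensitivity rather than accuracy.
7. Regress glucose yield on the means, and see how the slope changes between runs.

The support for this method comes from poplar, and results differ among labs. Before giving the breeders a number, inspect the residuals for your highest and lowest clones and compare several with HSQC NMR, which is itself only semi-quantitative.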